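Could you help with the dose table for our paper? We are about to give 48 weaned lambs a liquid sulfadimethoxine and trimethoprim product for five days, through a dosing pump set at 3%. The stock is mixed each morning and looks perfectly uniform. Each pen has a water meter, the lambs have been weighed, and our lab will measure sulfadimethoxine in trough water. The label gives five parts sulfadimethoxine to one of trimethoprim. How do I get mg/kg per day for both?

Your 3% setting requires stock about 33 times drinking strength, and trimethoprim dissolves poorly. Even from fresh, uniform stock, it can arrive at around a twentieth of target while sulfadimethoxine arrives almost in full. Dividing by five could therefore greatly overstate it.

Have both drugs assayed at several troughs, before each renewal and about 1, 4, 8 and 12 hours afterwards. For each drug, multiply concentration (mg/L) by intake (L/kg) per interval and sum over the day. Evidence on this loss is limited, so only your own assays can establish yours.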